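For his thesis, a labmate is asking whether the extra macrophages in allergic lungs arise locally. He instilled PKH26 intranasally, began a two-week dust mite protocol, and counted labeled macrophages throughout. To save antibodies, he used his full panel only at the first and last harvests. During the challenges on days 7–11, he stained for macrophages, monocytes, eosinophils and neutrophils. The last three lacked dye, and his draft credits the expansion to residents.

The shortened panel omits the population most likely to mislead him. Dendritic cells can become PKH26-positive during allergen challenge and look negative again by the end, while monocytes and granulocytes never turn positive. Any that enter a macrophage gate get counted as residents. They may be engulfing labeled cells, although that mechanism is unproven and the evidence for uptake is limited.

He should run the full panel at every harvest, including day 8 and day 11 or 12. Three or four labeled mice each for allergen and saline make a reasonable screen, with a dye-free allergic mouse for autofluorescence. After identifying dendritic cells by low CD68, he should report both their positive count and positives divided by all dendritic cells, since their numbers can drop as challenges start. If they are labeled, his conclusion must survive a stricter macrophage gate.

He also needs an early labeled fraction for each macrophage compartment, because cells in the interstitial gate can take up intranasal dye too. Rising counts with a steady fraction would then suggest local division, which Ki67 could corroborate.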